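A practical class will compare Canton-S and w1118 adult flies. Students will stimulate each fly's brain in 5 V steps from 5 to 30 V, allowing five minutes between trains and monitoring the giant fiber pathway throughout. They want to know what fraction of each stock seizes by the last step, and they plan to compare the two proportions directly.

Question 1: How do these counts arise, and when can they mislead?

Answer: Each fly receives stronger trains until it seizes or the series ends, so a non-responder has experienced the whole schedule. This can mislead in genotypes such as the pan-neuronal AP-2µ knockdown, where few seize by 30 V after a 5 V start but most do after a 20 V start. An apparently resistant new line therefore needs testing on both ladders with matched controls.

Question 2: Which fact decides whether the class has that problem?

Answer: The stocks are Canton-S and w1118. In both, the two schedules agree on the fraction seizing, which is exactly what the class is measuring. Whatever explains the knockdown's gap, a single ascending ladder is right here.

Question 3: How should the students proceed?

Answer: They should test both stocks in the same sessions and divide the number seizing by 30 V by the number tested for each. They should then give confidence intervals and compare the proportions as planned, for example with Fisher's exact test.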